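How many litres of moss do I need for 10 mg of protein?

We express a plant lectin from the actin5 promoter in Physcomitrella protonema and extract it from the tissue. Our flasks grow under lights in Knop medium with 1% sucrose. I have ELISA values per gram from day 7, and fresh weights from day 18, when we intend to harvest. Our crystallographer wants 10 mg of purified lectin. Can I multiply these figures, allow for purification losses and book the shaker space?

Figures like yours arise when expression is checked early and tissue is weighed late, on the assumption that each gram keeps its protein content. With sucrose, that assumption is unsafe. Illuminated actin5 cultures given 1% sugar can look normal after a week, yet have little or no product after two to three weeks. Your calculation could therefore badly underestimate the volume.

Get new inputs before booking anything.

1. Leave out the sucrose, which is the change that matters most. Glucose also depresses product, without a useful gain in growth. Inoculate about 100 mg dry weight per litre into Knop medium with microelements and 1 g/L MES at pH 5.5, and keep the lights on.
2. Grow at least three flasks untreated and three with 10 µM 1-naphthaleneacetic acid. This auxin can raise product per gram severalfold. Sugar and auxin both induce fast-growing caulonemal filaments, but push production in opposite directions, so appearance cannot guide you.
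3. Try several auxin addition times, starting early, such as days 3, 5 and 7.
4. Follow biomass, nitrate and tissue lectin through day 18. If you keep any sucrose flasks, run sugar-free controls beside them throughout.
5. Rank conditions by lectin per gram of fresh weight multiplied by fresh weight harvested on the same day. Auxin can reduce biomass, so content alone may flatter it.
6. Harvest at the measured peak. Untreated sugar-free flasks may improve into the third week, whereas reactors can peak after roughly one. Exhausted nitrate and brown medium are warnings, but do not count on nitrate feeding to stop a decline.

The volume in litres is then 10 mg ÷ (mg lectin per gram × grams per litre × fraction recovered in purification).

The evidence on sugar is narrow and the mechanism unknown, so base the booking on your own harvest-day measurements.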